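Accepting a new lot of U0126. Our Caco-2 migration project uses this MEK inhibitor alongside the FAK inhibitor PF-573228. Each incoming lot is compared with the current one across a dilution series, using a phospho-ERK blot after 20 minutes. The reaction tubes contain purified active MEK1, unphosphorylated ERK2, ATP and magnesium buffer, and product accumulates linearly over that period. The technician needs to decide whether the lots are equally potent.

1. Confirm what is in the tubes. In living Caco-2 cells, FAK inhibition can raise phospho-ERK within an hour and keep it high at 24 hours while FAK phosphorylation and migration fall. ERK can also rebound under MEK inhibition. Results vary among systems, so check cultures both early and late. These tubes contain only a purified kinase and its substrate, with no cellular network to produce such responses. Proceed with the single endpoint.

2. Run both lots in replicate with equal DMSO, including vehicle and no-ATP controls. These define full activity and background.

3. Stop every reaction at 20 minutes and keep the bands unsaturated, so that signal reflects reaction rate.

4. Subtract background and divide each phospho-ERK/total ERK ratio by the vehicle ratio. A lower value can be read directly as less MEK activity.

5. Fit both concentration curves and compare their half-maximal inhibitory concentrations. Accept the lot if they agree within the assay's usual repeatability. A next-day sample or FAK blot would add nothing to this decision.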